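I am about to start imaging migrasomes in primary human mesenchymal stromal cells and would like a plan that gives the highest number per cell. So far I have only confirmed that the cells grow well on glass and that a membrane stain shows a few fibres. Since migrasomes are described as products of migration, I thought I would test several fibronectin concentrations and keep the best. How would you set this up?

Make poly-L-lysine your starting coating and use fibronectin as the comparator. These cells do not have to migrate to produce migrasomes. A stationary cell also draws out fibres when its edges retreat, and migrasomes grow on those. Choosing for migration misses this source, and a fibronectin series can only find the best dose of fibronectin.

Expect poly-L-lysine to give more per cell after a day than fibronectin, collagen IV or laminins. Stronger fibre anchoring is the likely reason, although it is unclear whether more migrasomes form, more are retained or both. The evidence is limited to marrow-derived cells and is not extensive, so measure the gain yourself.

1. Coat separate coverslips with poly-L-lysine and fibronectin, both at 5 µg/cm². Use concentration (µg/mL) = 5 × wetted area (cm²) ÷ volume (mL). For 4 cm² and 0.5 mL, that is 40 µg/mL.
2. Seed cells from passages 3–5 in low-glucose DMEM containing 10% fetal calf serum, far enough apart that their networks do not touch.
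3. At about 24 hours, fix in paraformaldehyde and label with fluorescent wheat germ agglutinin. Waiting several days can lower counts as migrasomes detach.
4. Photograph the full perimeter of every cell, since fibres may extend in all directions.
5. Inspect fibre lengths, junctions and ends. Count early triangular migrasomes as well as mature round ones, and tally detached ones apart. Validate a sample with TSPAN4, because the stain is not specific.
6. For each coating and replicate, score over 150 cells for the fractions with fibres and with migrasomes, and over 50 for migrasomes per cell.
7. Run three independent experiments. Choose by median count per cell, provided the same coating leads each time.

If you later need migration trails or a physiological matrix, use fibronectin or laminin-411 for that work.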